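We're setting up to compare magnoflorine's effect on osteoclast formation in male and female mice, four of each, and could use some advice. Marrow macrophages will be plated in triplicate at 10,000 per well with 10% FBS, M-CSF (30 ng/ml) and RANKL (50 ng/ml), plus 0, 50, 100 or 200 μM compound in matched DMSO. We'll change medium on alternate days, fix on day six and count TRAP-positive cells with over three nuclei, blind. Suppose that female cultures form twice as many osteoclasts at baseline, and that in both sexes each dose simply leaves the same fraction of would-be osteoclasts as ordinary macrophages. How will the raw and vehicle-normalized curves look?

The shape of each curve follows from the baseline count and the fraction of osteoclasts that still form at each dose. If male vehicle wells yield N osteoclasts and a dose leaves a fraction f of that yield, males give Nf and females give 2Nf. Dividing by each animal's own vehicle mean returns f in both sexes.

One concern is that six days at up to 200 μM could kill precursors, lowering counts in a way that resembles blocked differentiation. To matter, death would have to account for an appreciable share of the decline. Under the stated supposition, however, the missing osteoclasts remain as ordinary macrophages, so death contributes nothing to the predicted effect. In the actual plates, that would appear as a healthy layer of mononuclear cells in treated wells. Matched DMSO accounts for the solvent.

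Another consideration is that crowded osteoclasts can merge into a few giant cells, so that counts understate formation in the more active cultures. This would need to be extensive to distort the comparison, and the supposed twofold baseline difference and equal fractional losses give no reason to expect that here.

The raw curves will therefore both fall with dose, assuming that inhibition increases over this range, with the female curve twice as high at every concentration. The female curve will drop twice as steeply in absolute terms, and the gap will narrow as counts decline. For illustration, if the three doses leave 75%, 50% and 25%, female counts might run 200, 150, 100 and 50, against male counts of 100, 75, 50 and 25. The vehicle-normalized curves will overlap, apart from sampling noise, with the same half-inhibitory concentration if that level is reached. The larger absolute loss in females reflects their higher baseline and does not indicate greater sensitivity to magnoflorine.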